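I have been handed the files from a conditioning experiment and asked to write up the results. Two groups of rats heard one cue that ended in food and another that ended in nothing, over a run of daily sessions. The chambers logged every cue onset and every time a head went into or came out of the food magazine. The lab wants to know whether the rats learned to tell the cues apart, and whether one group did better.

A quick plot of magazine time would make some good learners look like failures. Under the same training, one rat enters and waits, another darts in repeatedly, and a third just arrives earlier. The most revealing measure can change across sessions and cohorts, and a ratio of times cannot recover learning expressed elsewhere. I need to combine measures within each rat.

First, I will score every trial for entries, percentage of cue time in the magazine, and reversed latency, which is cue duration minus first-entry latency. Trials without activity get three zeros. I need a fixed rule for rats already inside at onset, so I will count them as arriving immediately.

Next, each rat gets its own three-column matrix, with one row per trial and all cues and sessions pooled. If discrimination appears late, early variance may dominate, so I will consider a later window shared by all rats. I will z-score each column by subtracting its mean and dividing by its standard deviation. Doing that by cue or session would erase the differences I want.

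Then I will run principal component analysis on each matrix, without cue labels. A trial's first component score, PC1, is the sum of each z-score times its loading, signed so that higher means stronger approach. I will average it by rat, cue and session, and test group × cue and group × cue × session in a mixed ANOVA.

Finally, I will analyze and report all three raw measures, which also preserve overall response levels. A group difference confined to them suggests response style, while one persisting in PC1 better supports a deficit. No rat is a nonlearner unless every measure agrees.

Support comes from one laboratory, false-positive rates are untested, and individual loadings make rats imperfectly comparable. I will inspect each rat's loadings and curves to check that PC1 follows its clearest measure and has not merely captured session drift.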